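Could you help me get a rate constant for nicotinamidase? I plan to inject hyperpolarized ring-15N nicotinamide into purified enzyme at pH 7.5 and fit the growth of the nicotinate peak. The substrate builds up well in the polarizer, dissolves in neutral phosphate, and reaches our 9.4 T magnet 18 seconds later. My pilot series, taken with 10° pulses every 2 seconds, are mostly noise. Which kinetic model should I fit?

No model will help until the substrate arrives polarized. In neutral solution, its low-field T1 is probably only 2–3 seconds, so your journey erases nearly everything.

Dissolve in ordinary water containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. Confirm that the dissolved sample is at pH 12–13, since the lifetime keeps improving far above the ring pKa of 3.35. You need no protective additive or transfer magnet. D2O cannot rescue neutral transfer and does worse in base.

Add pretitrated acid only at the magnet, mix quickly and thoroughly, and inject into the enzyme immediately. A few seconds of shaking in the stray field can cost most of the polarization.

Then fit a substrate-to-product model that includes relaxation of both species and a pulse loss rate of −ln(cos α)/TR, where α is the flip angle and TR the pulse spacing. Base slowly makes nicotinate too, so keep it out of the stock and run an enzyme-free blank.

Results vary between laboratories, so first compare neutral and alkaline transfers without enzyme.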